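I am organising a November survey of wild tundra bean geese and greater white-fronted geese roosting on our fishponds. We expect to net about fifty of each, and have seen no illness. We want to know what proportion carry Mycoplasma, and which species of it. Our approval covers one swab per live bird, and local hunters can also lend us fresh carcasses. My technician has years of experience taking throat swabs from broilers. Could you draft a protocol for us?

Spend your one swab on the cloaca. This choice matters more than anything at the bench. Broiler mycoplasmas inhabit the airways, whereas those of geese are linked to the cloaca and reproductive organs, with carriage there common even in well, free-living birds. As a rough guide, expect about three cloacal samples in four to be positive, but only the occasional throat sample. Your technician's usual technique could miss nine carriers in ten.

1. At the net, slide a sterile synthetic swab carefully 1–2 cm into the vent. Twirl it against the mucosa so that you collect more than faeces.
2. Put it in a transport medium suitable for PCR, hold it on ice packs, and freeze it at −20 °C or below before the day ends. These are standard handling choices that have not been optimised for this purpose.
3. Run a genus-specific 16S rRNA PCR on every extract. Faeces can block amplification, so include an internal control.
4. Identify positives with specific PCRs. Give priority to M. anserisalpingitidis, which may account for over half of carriers, then cover M. anseris, M. anatis and M. cloacale.
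5. Send unmatched 16S products for sequencing, since geese also carry mycoplasmas that these assays do not recognise.
6. Sequence part of rpoB from a selection of M. anserisalpingitidis positives to confirm them.
7. Calculate positives divided by birds tested for each goose species and each site separately.

Use the hunters' carcasses, if permitted, to check the site locally. Swab both throat and cloaca, then compare the numbers detected by only one or the other. Your two species are the best supported, but the evidence is still sparse and mostly from dead birds, so the direction is more dependable than the percentages. Describe your findings as DNA detection, which does not by itself demonstrate disease or transmission.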